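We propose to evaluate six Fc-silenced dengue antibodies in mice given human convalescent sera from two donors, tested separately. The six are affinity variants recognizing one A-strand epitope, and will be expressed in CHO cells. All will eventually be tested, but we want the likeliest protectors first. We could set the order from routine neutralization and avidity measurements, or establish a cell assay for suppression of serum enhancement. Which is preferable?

Review: This uses potency measured alone to forecast performance amid rivals. Such forecasts can fail when candidates bind different sites and so meet different competition. That is probably why, in mixed dengue panels, the enhancing serum's source can change which antibodies protect, and why suppression of that serum's enhancement is the better predictor.

The trouble with neutralization arises between epitope classes, however, and these six share a single epitope. In any given serum they all face the same rivals for the same site. Within a class, neutralization and avidity probably track protection, and all six will be tested against human sera anyway. A new assay is unnecessary for arranging this queue. Rank the variants on the routine measurements, and begin with the strongest.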